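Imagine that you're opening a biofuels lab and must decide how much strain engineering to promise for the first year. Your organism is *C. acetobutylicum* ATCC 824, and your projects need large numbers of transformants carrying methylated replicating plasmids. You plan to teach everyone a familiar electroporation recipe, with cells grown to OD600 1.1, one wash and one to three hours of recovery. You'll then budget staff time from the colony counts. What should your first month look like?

Spend it settling the transformation method, because a budget built on that recipe could rule out projects that are well within reach. Four changes, made together, give roughly three thousand times as many transformants per microgram.

You harvest at an OD600 of 0.2 to 0.25, growing a bigger culture if you want more cells. You wash twice in ice-cold anaerobic sucrose-phosphate buffer. You add DMSO to ten percent, weight per volume, even when the cells are going straight into the cuvette. And after the pulse, you give them at least four hours in anaerobic 2×YTG at 37 degrees. You'll be tempted to pick just one of these, but we don't know that any one delivers the gain alone.

Now, different labs get different results, so measure your own. Run both recipes side by side with one methylated plasmid stock. Divide the colonies by the micrograms of DNA, and again by the fraction you plated. If the new recipe wins clearly, and does so again with a second batch, teach it to everyone. Otherwise keep the familiar one. Then write your first-year plan around the yield you measured.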